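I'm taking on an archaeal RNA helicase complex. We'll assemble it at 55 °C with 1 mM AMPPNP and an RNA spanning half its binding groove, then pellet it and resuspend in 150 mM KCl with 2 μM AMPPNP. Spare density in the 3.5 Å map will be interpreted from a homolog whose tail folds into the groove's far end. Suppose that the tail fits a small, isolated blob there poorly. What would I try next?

Before trying more tail conformations, I should ask what else could reach a surface that our design leaves uncovered. Such surfaces can collect ingredients resembling their normal cargo, and something abundant early in a preparation may still be bound after the recipe says it is scarce.

Half of this groove will lack RNA while bathed in millimolar AMPPNP. Forcing the tail into a nucleotide's density would hand us a false story about self-inhibition. I'm extrapolating from a tentative ribosome assignment, so this needs checking.

My next fit, which really belongs ahead of the tail, will be AMPPNP. It could survive pelleting and the nominal 500-fold dilution, and a filled ATPase site doesn't exclude a second copy. I'll compare the blob's volume with a resolved nucleotide, look for base stacking and basic contacts to the phosphates, and cross-validate against other additives using the half-maps. If the complex forms without AMPPNP, that map should lack the blob at matched resolution. Should the fit hold, I'll describe it as probably left over from assembly at 1 mM.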